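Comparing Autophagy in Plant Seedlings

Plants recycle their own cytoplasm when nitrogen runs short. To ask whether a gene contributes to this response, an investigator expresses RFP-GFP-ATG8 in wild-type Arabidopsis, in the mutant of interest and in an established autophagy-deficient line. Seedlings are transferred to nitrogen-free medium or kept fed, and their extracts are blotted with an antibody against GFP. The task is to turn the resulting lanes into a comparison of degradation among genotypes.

The product must be identified before it is measured. A reporter tagged with GFP alone is properly scored by free GFP near 27 kDa. A tandem reporter, however, can lose ATG8 and leave both fluorophores in one fragment of about 54 kDa. This can be the only detectable product in NH4Cl-treated Dictyostelium. Wherever that happens, scoring free GFP makes normal and defective cells look equally inactive.

That pattern is documented narrowly, and plants may well release free GFP. Calculate the fragment sizes for the actual construct, retain the membrane from 20 to 100 kDa, and probe for GFP, RFP and, where possible, ATG8. The joined product carries both fluorophores but lacks ATG8. Then determine which fragments diminish in the autophagy-deficient line.

If the joined product does, use background-corrected anti-GFP intensities to calculate:

Fraction cleaved = RFP-GFP / (RFP-GFP + full-length reporter).

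Add free GFP to the numerator and denominator if it also proves autophagy-dependent. If it alone passes that test, use it as the product. The fraction compares identically treated seedlings and does not give an absolute rate.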